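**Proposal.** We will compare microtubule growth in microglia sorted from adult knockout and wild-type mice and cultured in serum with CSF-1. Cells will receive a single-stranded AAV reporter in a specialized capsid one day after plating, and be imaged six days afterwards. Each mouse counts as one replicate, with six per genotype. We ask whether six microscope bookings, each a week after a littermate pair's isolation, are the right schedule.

**Review.** Pseudoreplication is the usual complaint about tracking studies, but counting mice disposes of it.

My concern is that every booking hangs on a lag that is assumed and not measured. A waiting time borrowed from a broad class of methods can be badly wrong for a given reagent in a given preparation. Here the six days reflect the belief that microglia take up AAV reluctantly and express it slowly. If that is too pessimistic, the cells spend four unnecessary days adapting to culture, which might blur the genotype difference.

In neonatal mouse microglia grown in serum, two days can suffice. The stock capsid AAV-DJ, carrying a single-stranded CBh cassette, can give even, trackable labelling by then with no evident rise in inflammatory markers. Outcomes elsewhere are mixed, and transfer to adult cells cannot be assumed.

Before booking, use a spare preparation to compare your vector with AAV-DJ at 5 × 10^4 genomes per cell, plus threefold higher and lower doses. Record labelled fraction and comet quality two and six days later, and check Nos2, Ptgs2 and Il1b against untreated and LPS wells. If early movies are usable and the markers unchanged, book day three after plating. Otherwise, retain your schedule.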